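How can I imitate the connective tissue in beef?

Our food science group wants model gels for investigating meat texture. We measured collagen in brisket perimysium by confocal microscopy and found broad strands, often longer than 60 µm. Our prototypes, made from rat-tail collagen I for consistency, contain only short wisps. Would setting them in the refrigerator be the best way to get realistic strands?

Refrigeration helps less than crowding does. For perimysium-like strands, assemble the collagen at 37 °C in 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Dissolve roughly 400 mg/mL PEG in PBS, add an equal volume of 2.25 mg/mL collagen at pH 7.5, incubate for an hour, and rinse twice. Buy the right size, because at matching occupancy bigger PEG makes shorter, narrower strands, perhaps by thickening the solution. Plain collagen makes the finest. This comes from one laboratory's system, so verify length and width against your brisket.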